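Features used to recognise one lineage are often shared with others that nobody examined. In the mouse abdominal cavity, CD115 is taken to mark macrophages, but apparent dendritic cells carry it too. Macrophage counts run high unless a second stain, for RELMα, divides the ambiguous cells. Measuring the first marker more carefully cannot separate them.

Apply this to the following exercise.

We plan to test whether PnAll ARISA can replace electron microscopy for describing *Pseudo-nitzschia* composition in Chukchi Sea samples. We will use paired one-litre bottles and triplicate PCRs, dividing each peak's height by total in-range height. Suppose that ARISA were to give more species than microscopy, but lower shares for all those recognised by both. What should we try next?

To solve this, notice that only one of the methods relies on a single reagent to decide group membership. If outsiders qualify, they add categories and enlarge the total, squeezing every real member together.

PnAll acts as CD115 does, and the known outsider is *Fragilariopsis oceanica*, common in these waters. If it supplied 40% of the signal, each true share would fall to 60% of its proper value. We might wrongly blame the microscopist for missing species, or abandon ARISA. Unlike the immune cells, though, this outsider already has a distinguishing feature in the data: its 190 bp length.

Reanalyse the traces before running more PCRs. Calibrate sizes against sequenced products, remove 190 bp, and hold unidentified peaks apart, since they may be other polar genera. Recount confirmed species and divide by their summed signal alone. This should narrow the gap, although ITS1 copies need not match cell counts. Then sequence any unassigned peak large enough to change the comparison.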